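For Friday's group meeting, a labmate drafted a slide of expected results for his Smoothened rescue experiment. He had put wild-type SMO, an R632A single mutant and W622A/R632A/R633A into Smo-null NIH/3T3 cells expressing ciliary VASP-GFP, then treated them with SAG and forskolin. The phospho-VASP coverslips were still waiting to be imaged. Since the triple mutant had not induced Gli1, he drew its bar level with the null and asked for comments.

That bar belongs down near wild type. The triple mutant loses transcriptional activity while continuing to suppress the ciliary PKA reporter, so the sketch probably errs by nearly the full rescue effect. Nobody yet knows why. Some inhibition may survive, the stain may overlook a partial defect, or another step toward transcription may be broken.

The slide should have two panels, one for Gli1 and one for phospho-VASP, with R632A left open until each is measured.

The experiment also lacks a mutant expected to raise the stain. He should repeat it with A635S, which introduces a phosphorylatable serine to turn the pseudosubstrate into a substrate. Its bar should sit above wild type, though possibly below null. After confirming similar ciliary SMO levels, he should subtract the surrounding background from each channel, take phospho-VASP over GFP, and plot one mean per biological replicate.

Not every lab gets this ordering, so he should test it on his own coverslips. If the triple mutant is low in both panels, he should present both findings.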